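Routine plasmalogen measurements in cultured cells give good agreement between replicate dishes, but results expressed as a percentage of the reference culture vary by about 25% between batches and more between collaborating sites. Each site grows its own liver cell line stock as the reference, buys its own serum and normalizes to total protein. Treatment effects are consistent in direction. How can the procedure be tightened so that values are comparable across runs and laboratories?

Replace the locally grown reference cultures with one shared batch of frozen reference material. Good replicates and consistent treatment directions suggest that the denominator is what moves, since plasmalogen content varies with cell stock, serum and density.

1. Prepare the reference centrally, preferably from control skin fibroblasts. HepG2 can be very low in plasmalogens, and the SV40 large T-immortalized IHH line is deficient because it lacks the import receptor PEX7. With a low reference, small absolute differences become large percentage swings. Make enough single-use aliquots of one pooled homogenate for the whole study, store them at −80 °C and ship on dry ice. Extract three per run, plus a second pool as an independent quality control.

2. Report absolute amounts. Use shared calibrants and add the same internal standard before extraction, ideally a labelled plasmalogen for LC-MS. Agree which species are summed.

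3. Normalize within the lipid extract. Use total phospholipid, or for GC, the ratio of each dimethyl acetal to its corresponding fatty acid methyl ester. Keep protein as a secondary measure, with one assay and standard.

4. Distribute one authenticated, mycoplasma-free cell bank, after measuring its plasmalogens against the fibroblasts, and use cultures within about ten passages of thawing.

5. Reserve one serum lot, because serum supplies both plasmalogens and precursors. Allow two or three passages for adaptation.

6. Fix the seeding density, last feed and harvest point, for example 80% confluence, 24 hours after feeding. Wash off serum thoroughly, add BHT to solvents and avoid acid when extracting intact plasmalogens.

Before changing the cultures, send each site three blinded homogenates to measure in triplicate on three days. Disagreement on these is analytical, whereas agreement on these but not on local cultures points to cells, serum or harvesting. Have sites return lipid and protein values separately, which will expose any protein assay bias.

Reasonable targets are a CV below 10 to 15% between runs and below 20% between sites. Chart the quality control, agree rejection limits beforehand and overlap old and new reference batches for several runs.

Keep a matched vehicle control in every experiment. If site offsets persist, compare treatment effects as log ratios with site and run as blocks, or measure all pellets in one laboratory.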